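Dear colleague,

How would you tell a ruined enzyme from one that is slow to assemble? When subunits refold with a chaperone, a protein that repeatedly binds and releases them, activity can take ten minutes or more to gather pace. The initial rate writes off material that is perfectly capable of working.

Microbiologists meet this over days. Laboratory E. coli mutants that resist sulfonamides grow so sluggishly on the drug that the customary two-day inspection misses colonies visible after a week. Both measurements close before the slow cases have declared themselves. That brings me to your proposal.

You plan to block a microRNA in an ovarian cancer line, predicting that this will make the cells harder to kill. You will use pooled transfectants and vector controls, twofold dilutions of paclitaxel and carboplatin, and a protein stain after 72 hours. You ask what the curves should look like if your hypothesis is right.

You too have one cutoff for processes of different speeds. Your stain is the initial rate or the two-day plate, and your latecomers are probably control cells that carboplatin has arrested but not yet killed. While they remain attached, the controls look hardier than they are. You might therefore see a paclitaxel shift and little or none with carboplatin, even if you are right about both.

I can't promise that pattern, since some carboplatin differences do show early. But an overlap at 72 hours can become a gap of more than tenfold at 120, a size known from only one model. Don't let tidy replicates or the paclitaxel result persuade you that three days was enough. Add 120-hour plates to each of three independent experiments, try 2,500 to 5,000 cells per well to avoid crowding, and include lower doses, because the IC50 will probably fall. Read those plates before calling carboplatin sensitivity unchanged.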